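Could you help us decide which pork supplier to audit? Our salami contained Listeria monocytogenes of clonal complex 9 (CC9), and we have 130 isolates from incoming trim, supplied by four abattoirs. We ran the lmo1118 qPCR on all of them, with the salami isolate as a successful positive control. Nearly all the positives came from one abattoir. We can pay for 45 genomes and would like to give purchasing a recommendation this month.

Your curves arise from one gene, which a CC9 lineage can lose while the rest of its genome barely changes. An abattoir with no positives could thus be shipping the salami clone, even though your control amplified. Resolve the negatives before ranking suppliers.

1. Obtain assays for the other complexes seen in your trim, or those usual in pork.
2. Calibrate each with known positive and negative isolates at similar DNA concentrations. Accept only cycle thresholds up to just above the early positive cluster, because a late cross-reaction could wrongly clear a supplier.
3. Work through the negatives, starting with the likeliest complex, and set aside only unambiguous assignments.
4. Verify the species of the leftovers and sequence them. Use the remaining budget on CC9 positives across suppliers and deliveries, and on a few isolates you set aside. If money runs short, sample both candidate groups and label the rest unresolved.

Base the audit on genomic closeness to the salami isolate. Marker loss may be rare in your supply chain, and the leftover genomes will show whether it matters.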